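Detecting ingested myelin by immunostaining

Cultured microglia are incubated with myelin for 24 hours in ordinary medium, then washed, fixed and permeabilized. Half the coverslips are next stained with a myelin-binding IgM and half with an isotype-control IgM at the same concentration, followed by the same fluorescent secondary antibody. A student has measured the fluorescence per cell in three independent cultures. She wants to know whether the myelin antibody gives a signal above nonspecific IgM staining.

Compare the antibody directly with its isotype control. Control IgM can be a misleading reference when living microglia encounter it during feeding, because it may lower uptake and make an inactive antibody seem to raise it. Such experiments must be judged against vehicle. Here, both antibodies were added after fixation, so neither could have changed how much myelin the cells ingested. Subtract background, calculate the test-to-isotype ratio for each culture, and estimate a confidence interval from the log ratios. A back-transformed interval above 1 supports staining beyond the nonspecific level.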